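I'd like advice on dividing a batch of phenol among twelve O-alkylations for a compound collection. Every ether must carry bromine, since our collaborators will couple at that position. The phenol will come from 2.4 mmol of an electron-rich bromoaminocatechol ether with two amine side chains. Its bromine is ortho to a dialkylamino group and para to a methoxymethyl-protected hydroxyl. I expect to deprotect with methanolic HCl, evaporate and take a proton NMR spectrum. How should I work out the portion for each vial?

Make the phenol with HBr, and establish its salt composition before dividing it. With this substrate, methanolic HCl replaces some bromine with hydrogen and some with chlorine, so all twelve alkylations would start from a mixture. Your spectrum could reassure you falsely, because the chloride has the same aromatic splitting pattern as the bromide.

Dissolve the 2.4 mmol in about 24 mL of methanol and cool to −60 °C. Add 9.6 mmol of acetyl bromide (4 equivalents, about 0.71 mL) slowly, since it generates HBr exothermically. Stir cold for 30 minutes and at room temperature for 12 hours, then evaporate under vacuum. Expect a purity of about 95% or better, though a trace of debrominated phenol cannot be excluded.

This substrate gives a trihydrobromide, which adds about 243 g/mol to the free base. Confirm your batch's composition by elemental analysis, then divide its mass by the salt's formula weight to find how many moles you have. Put one twelfth in each vial, and allow three extra equivalents of base to neutralize the salt.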